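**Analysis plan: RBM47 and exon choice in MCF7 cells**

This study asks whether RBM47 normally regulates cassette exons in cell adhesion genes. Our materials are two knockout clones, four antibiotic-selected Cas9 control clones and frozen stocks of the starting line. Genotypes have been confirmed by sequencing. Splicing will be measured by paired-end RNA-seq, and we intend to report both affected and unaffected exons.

The standard analysis contrasts knockouts with selected controls, which can miss all but the most sensitive exons if those controls underexpress RBM47. Because the frequency of this problem is unknown, we will first quantify every clone on one immunoblot against serially diluted parental lysate, adjusting for loading. A visible band alone will not qualify a control.

We will compare exon inclusion fractions in knockouts with those in parental cells and in controls near parental abundance. If no control qualifies, unchanged exons between clones will be reported as inconclusive about RBM47's normal role.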